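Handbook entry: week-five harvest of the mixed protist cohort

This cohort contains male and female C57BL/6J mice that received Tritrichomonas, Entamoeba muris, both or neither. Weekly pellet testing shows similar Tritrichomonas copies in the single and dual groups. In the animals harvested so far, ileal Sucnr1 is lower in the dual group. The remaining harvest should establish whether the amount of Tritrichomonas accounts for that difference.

The matching counts all come from pellets, which can stay steady while the cecal population falls.

1. Collect cecal contents and distal ileum from each mouse, because cecal burden tracks tuft transcripts.
2. Run Tritrichomonas ribosomal DNA qPCR on the cecal contents. Ileal qPCR is unreliable, and succinate can stay high despite weaker responses.
3. Fit Sucnr1 against cecal copies, group and sex. A shared line supports a burden explanation, though only by association.
4. Prioritize suppression or metabolism if groups differ at comparable burdens, since numbers then leave something unexplained.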